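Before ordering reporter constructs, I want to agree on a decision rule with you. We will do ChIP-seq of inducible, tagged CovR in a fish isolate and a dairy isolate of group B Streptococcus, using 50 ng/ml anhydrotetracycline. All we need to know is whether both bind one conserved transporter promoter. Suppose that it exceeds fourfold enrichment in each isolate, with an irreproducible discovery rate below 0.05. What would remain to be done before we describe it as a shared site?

You would need only the ordinary quality checks. Low induction causes trouble when a site passes in one strain, misses in the other and is then called specific. That situation calls for two doses, with measurements of abundance and phosphorylation. In your scenario the promoter passes in both isolates, so there is no absence to explain.

1. Map each isolate's reads and matching input to its own genome. Confirm that the reads at this promoter map uniquely, so that you are looking at the intended locus.
2. Call peaks with the same settings in both isolates, using biological replicates and the thresholds you named.
3. Inspect the untagged and uninduced controls at that position. A comparable peak in the untagged sample would suggest an artifact of the pull-down.
4. Align the two promoter regions and confirm that the summits lie at corresponding positions upstream of the transporter gene.
5. Report the enrichment in each isolate, together with the inducer dose, medium and growth phase. Show the control tracks beside the ChIP tracks.

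Keep the claim to binding in both isolates under those conditions. A taller peak in one would not establish greater CovR activity, and neither would a longer peak list. Your reporters will address the separate matter of expression.

Should the project expand to sites seen in only one isolate, revisit the design. Phosphorylation differences can hide sites in either strain, and results on this differ among laboratories. You would then check your own pair at 50 and 200 ng/ml with Western blots, Phos-tag gels and site-by-site enrichment.

None of that extra work is needed for a promoter that already passes twice. If the controls are clean and the positions correspond, call the site shared from the one dose and order your constructs.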